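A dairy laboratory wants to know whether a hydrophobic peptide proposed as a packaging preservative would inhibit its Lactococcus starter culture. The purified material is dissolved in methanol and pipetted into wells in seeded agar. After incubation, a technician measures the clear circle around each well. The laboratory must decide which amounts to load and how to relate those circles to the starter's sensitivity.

A zone ends where diffusing peptide just reaches an inhibitory concentration as the lawn becomes established. Concentration falls roughly as m exp(−x²/4Dt), where m is dose, x is zone width, D is diffusivity and t is time. Setting this equal to a fixed threshold gives x² = a + b log m.

Now add limited solubility. A saturated well keeps supplying peptide, so the predicted curve levels off. Both models therefore favor testing a large dose.

However, both assume that extra material never reduces delivery or susceptibility. Real zones can peak and then vanish at tenfold greater loading. The mechanism and prevalence are unknown, so the assumption needs testing with this starter.

It follows that a blank may lie below or above the active range. To find that range, load 0.05, 0.5, 5, 50 and 100 µg in equal volumes. Locate its peak and both boundaries with twofold steps, and confirm upper blanks alongside an inhibitory dilution of the same stock. Plot everything, report those three doses, and never fit the equation across a decline.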